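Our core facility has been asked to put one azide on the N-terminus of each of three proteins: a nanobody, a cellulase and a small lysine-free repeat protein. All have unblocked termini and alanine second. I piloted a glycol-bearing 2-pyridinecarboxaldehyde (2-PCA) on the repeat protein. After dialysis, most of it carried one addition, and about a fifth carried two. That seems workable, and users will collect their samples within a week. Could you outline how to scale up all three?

The detail that matters is the second addition on a protein with one N-terminus and no lysines. Another kind of site is reacting, and its adduct survives dialysis. Your main peak could therefore include molecules labeled only there. Such adducts are documented too sparsely to predict their sites or frequency, and this pilot says little about your other proteins. Screen all three before scaling any.

1. Give each protein its own panel of several 2-PCAs, since close analogues behave differently, plus a triazolecarbaldehyde. An oxazoline, 2-ethynylbenzaldehyde or benzaldehyde with cyanoborohydride widens the choice, though these also modify lysines.
2. React small portions of 50 µM protein with 100 equivalents for 23 hours in phosphate at pH 7.5 and 37 °C. Cut ethynylbenzaldehyde to 10–25 equivalents, trading conversion for less overlabeling.
3. Collect intact spectra, dialyze at 4 °C for 24 hours, and collect them again to see which adducts last. Flag 2-PCA species 18 Da heavier than the expected dehydrated product, which can accompany misplaced label.
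4. Compute yield as singly modified intensity divided by the summed intensity of unmodified and all modified forms. Report the multiply modified share beside it.
5. Whenever multiple additions remain, as in your pilot, either abandon that pairing or digest the singly labeled fraction and find its site by tandem MS. A high yield cannot replace this step.
6. Monitor the candidates for a week at storage and working temperatures. Keep dialyzing, because leftover reagent hides detachment. Loss equals 1 − (current labeled fraction / initial labeled fraction), and may range from negligible to over half in two days, even cold. Shifting pH between 6 and 8 will help little. For protein-rich uses, also challenge with 1,000 equivalents of a dipeptide.
7. Select each protein's reagent by how much single, terminal label will remain when users need it. Verify the azide version before scaling up, and standardize only if one reagent passes on every protein.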